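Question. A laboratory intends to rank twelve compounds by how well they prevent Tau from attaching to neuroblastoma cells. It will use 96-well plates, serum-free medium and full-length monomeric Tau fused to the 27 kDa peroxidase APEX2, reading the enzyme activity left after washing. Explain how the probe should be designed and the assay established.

Model answer. The assay observes a ligand only through a large attached reporter. Such attachments can block natural interactions or introduce artificial ones. Thus a mutant kinase can collect at ciliary tips with a green fluorescent tag but not a red one, possibly because the green tag self-associates.

Here the reporter is APEX2, and the vulnerable interaction is the very one that the compounds should inhibit. If the reporter already blocks it, treated and untreated wells will both read near background, and useful inhibitors will be missed.

For Tau, position is known to matter. N-terminal APEX2 can abolish surface binding without any change to the heparin-binding repeats, apparently by obscuring an N-terminal binding region. The probe should therefore carry the enzyme at its C-terminus.

Before screening, compare both orientations and free enzyme at equimolar doses spanning 200 nM, for 30 minutes at 4 °C, followed by cold washes. Normalise for each preparation's specific activity, then subtract the free enzyme signal. Test the compounds with the fusion whose net binding increases with dose.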